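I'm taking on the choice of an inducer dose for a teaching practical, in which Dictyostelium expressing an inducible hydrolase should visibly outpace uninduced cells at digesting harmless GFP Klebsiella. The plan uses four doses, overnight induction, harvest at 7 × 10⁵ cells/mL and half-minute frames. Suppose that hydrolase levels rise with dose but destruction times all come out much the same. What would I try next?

More inducer is tempting, but first I should consider where the zero-dose point lies. If a response is almost at its limit before any input is applied, the dose curve will be flat whether or not the input is potent. Pushing harder reveals nothing more.

Uninduced cells harvested so early should behave like wild type, wiping out the fluorescence in 3–5 minutes. All four doses would have to separate within those six to ten frames. I might decide that the hydrolase does nothing and throw out a usable class experiment.

My next move would be to slow the uninduced cells. Dictyostelium grown to 2–5 × 10⁶/mL can show a Klebsiella half-life of about 17 minutes while still ingesting well. That comes from one amoeba background, with no established mechanism, so I'd check ours without inducer at 0.7, 2, 3.5 and 5 × 10⁶/mL. I want the lowest density at which the median reaches 15–20 minutes and the cells crawl and feed normally.

With that fixed, I'd repeat the same doses, adjusting seeding if induction alters growth so that every flask arrives at the chosen density. An uninduced flask goes into each run. I'd pick a dose only if it repeatedly beats that slow control, with similar uptake and closely matched harvest counts.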